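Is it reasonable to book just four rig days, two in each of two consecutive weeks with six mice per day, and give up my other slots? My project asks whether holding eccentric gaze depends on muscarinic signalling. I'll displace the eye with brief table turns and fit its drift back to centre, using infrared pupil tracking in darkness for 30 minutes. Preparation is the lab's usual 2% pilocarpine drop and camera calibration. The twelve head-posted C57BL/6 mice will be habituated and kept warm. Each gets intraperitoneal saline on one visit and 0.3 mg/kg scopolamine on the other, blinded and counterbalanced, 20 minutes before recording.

Twelve mice with two visits each makes twenty-four sessions, exactly what four days of six provide, so there is no room for repeats. Six half-hour recordings fit comfortably into a day, even with preparation. A week should be ample for scopolamine to clear, counterbalancing handles order effects, and habituation and warmth address stress and cooling. The schedule works provided nearly every session yields usable traces.

That depends on the pupil. In darkness a mouse's pupil widens until the lids can hide its edge, which is why the lab uses pilocarpine. But pilocarpine constricts it through muscarinic receptors on the iris sphincter, and scopolamine blocks those receptors. An intraperitoneal injection reaches the eye as well as the brain, and 0.3 mg/kg could well dilate the pupil within twenty minutes. The drop gives a high local concentration and might hold out, but its routine success in other mice tells me nothing about that competition.

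If it loses, I would have good tracking after saline and a large, clipped pupil after scopolamine. Partial reversal could be more misleading, because a changing pupil can shift its apparent centre and invalidate the calibration, altering the very drift I am fitting. Blinding and counterbalancing cannot remove an error that follows the drug, and I might discover it only after surrendering the time needed to recover.

I would therefore keep the other slots for now and use the earliest for one pilot in two or three spare head-posted mice, with the usual drop, the planned scopolamine dose and the full thirty minutes in darkness. I would look for a stable pupil whose whole edge remains trackable at eccentric positions, with calibration holding to the end. If I see that, book the four days and release the rest. If not, use the retained slots to establish tracking that does not need the pupil, such as an infrared-visible marker on the eye, and apply it in both conditions before starting the twelve.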